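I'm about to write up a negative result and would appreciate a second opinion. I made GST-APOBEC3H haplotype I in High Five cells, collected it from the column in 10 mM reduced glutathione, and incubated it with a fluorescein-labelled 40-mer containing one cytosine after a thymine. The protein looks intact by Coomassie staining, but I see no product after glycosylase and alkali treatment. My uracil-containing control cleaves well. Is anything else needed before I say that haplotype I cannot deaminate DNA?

Yes, you need to test protein that has never left the resin. This particular fusion can go from plainly active on beads to undetectable in the eluate. Your control validates the detection chemistry and your stain shows intact protein, but neither shows that activity survived elution.

Don't rely on eluting faster or adding RNase to your existing stock, because the cause of the loss is unknown. Avoid leftover resin from the cold room too, since bound enzyme also declines at 4°C.

Start with new lysate in the morning, and prepare the E56A catalytic mutant alongside. Give the loaded beads cold washes in PBS with 250 mM NaCl and 1% Triton X-100, followed by washes without the Triton. Add an equal volume of 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT to the settled beads.

Go directly to the reactions. Using a wide-bore tip and remixing each time, combine 18 µL of slurry with 2 µL of your 40-mer at 1 µM. Try two hours at 37°C with the beads kept suspended. Pellet them, put the supernatant through your usual glycosylase and alkali steps, and load a denaturing gel. The fraction converted is product/(product + remaining substrate), using intensities with background removed.

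Believe a band only if it is missing from both the E56A and the no-glycosylase lanes. Incubate your uracil control with beads this time, so that it also checks recovery. If conversion is low, increase the beads and try a duplicate with RNase A to relieve possible RNA inhibition.

Finally, elute a portion of the same batch and assay a matched amount of protein. The evidence for this loss is thin, being unquantified and from one construct, so the comparison is worthwhile. Activity on beads alone points to elution as your problem. Should you later need soluble enzyme for kinetics, try Strep-tagged haplotype I from human cells, eluted with desthiobiotin.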